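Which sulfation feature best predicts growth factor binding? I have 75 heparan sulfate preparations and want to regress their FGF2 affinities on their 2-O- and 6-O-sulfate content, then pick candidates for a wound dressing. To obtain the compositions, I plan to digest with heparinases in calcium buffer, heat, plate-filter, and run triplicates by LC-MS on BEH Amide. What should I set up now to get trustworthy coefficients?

Protect the separation first, because your predictors require resolving isomers of equal mass. Without EDTA, calcium-containing digests cost that column its resolution relatively quickly. Also, polyethersulfone and polypropylene plates shed PEG-like polymers into water/acetonitrile, which can suppress your signals. This is practical lab experience rather than controlled testing, but act on it, since regression cannot repair merged peaks.

After digestion, add EDTA to 2.5 mM, heat for 10 minutes at 95 °C, spin, and filter through 30 kDa cellulose (Millipore MSUN03010). Inject in 50% acetonitrile, then fit affinity to each preparation's mean composition.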